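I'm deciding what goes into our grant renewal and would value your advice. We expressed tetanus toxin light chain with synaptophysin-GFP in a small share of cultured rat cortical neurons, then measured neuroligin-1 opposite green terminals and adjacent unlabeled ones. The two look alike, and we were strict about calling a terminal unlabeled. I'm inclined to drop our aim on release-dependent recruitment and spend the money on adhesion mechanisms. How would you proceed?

Keep the aim until you have tested it against toxin-free controls. Very little toxin is needed to cleave VAMP2, so many terminals may be silent without visible GFP, however strictly you score them. If half your controls were silent, you would see about half the true difference. Adding synapses would only make that biased estimate more precise.

1. Split each new preparation into sister cultures. Infect them on the same day with toxin or matched reporter-only virus, keeping labeling similarly sparse.
2. In both arms, measure neuroligin-1 only at clear contacts with green terminals, on cells without somatic or dendritic GFP.
3. Treat coverslip as the unit and preparation as a block.
4. Confirm the block by evoked FM dye loading, including before synaptogenesis if the aim concerns initial recruitment.
5. Compare overall activity, which can differ between cultures and complicate a synapse-specific claim.

The support for hidden silencing is qualitative and from one system, so also stain parallel coverslips for bassoon and uncleaved VAMP2. If the new comparison gives a tight null, redirecting the money is reasonable.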